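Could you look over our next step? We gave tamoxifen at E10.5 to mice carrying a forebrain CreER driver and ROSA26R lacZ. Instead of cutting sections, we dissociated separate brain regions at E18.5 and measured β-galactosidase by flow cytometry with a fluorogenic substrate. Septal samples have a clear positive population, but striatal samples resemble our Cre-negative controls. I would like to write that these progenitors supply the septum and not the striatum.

Write "no striatal contribution detected with this driver, timing and reporter," then check recombination, including earlier pulses. Suitable drivers let ROSA26R label most adult forebrain neurons, so suspect Cre first.

Cytometry also requires continued lacZ expression. ROSA26R seemingly misses some Fgf8-CreER and Fgf17-CreER descendants even at E18.5, for unknown reasons. That evidence is qualitative and varies by lab, so test your line with Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which shows neurons but not progenitors. Match tamoxifen and age, and include sections, since dissociation loses neurons. Striatal label unique to Tau points to a false negative.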